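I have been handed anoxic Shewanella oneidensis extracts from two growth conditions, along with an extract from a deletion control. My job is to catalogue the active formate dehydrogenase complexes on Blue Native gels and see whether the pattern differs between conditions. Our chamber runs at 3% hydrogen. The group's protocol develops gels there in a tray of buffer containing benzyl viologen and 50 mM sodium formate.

Bands arise wherever an enzyme takes electrons from its substrate and passes them to the viologen, which turns violet. What I see therefore depends on whether each complex has enough substrate.

That is a concern when cataloguing hydrogenases. A chamber like ours dissolves only a few tens of micromolar hydrogen, which can leave even a major form unstained. For that job, I would use a sealed vessel under 100% H2.

Here, though, the electron donor is formate, and it is already dissolved at 50 mM. Its supply does not depend on the gas above the tray. Pure hydrogen would only encourage unrelated hydrogenase bands, so I will follow the usual protocol.

1. I will measure protein concentrations and run equal loads of both extracts and the deletion control on chilled, anoxic gels, with mass markers alongside.
2. I will immerse one gel in anoxic buffer containing the formate and 1 mM benzyl viologen, leaving the tray in the chamber.
3. I will treat a duplicate identically but omit formate. Any hydrogenase using the chamber gas should show up there, so I can avoid counting it.
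4. I will photograph both gels at the same intervals until nothing new develops.
5. I will record the apparent mass of every band, however faint, that requires formate and is absent from the deletion lane.
6. I will excise those bands for mass spectrometry and compare their apparent masses with sums of subunit masses, allowing for repeated subunits.

My assignments will be provisional, since separate complexes can migrate together, small subunits can escape detection, and some subcomplexes may form during the run. If a band is missing in one condition, I will slice both lanes and see whether the subunits have moved before calling it disassembly. The staining itself can go ahead in the ordinary tray.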